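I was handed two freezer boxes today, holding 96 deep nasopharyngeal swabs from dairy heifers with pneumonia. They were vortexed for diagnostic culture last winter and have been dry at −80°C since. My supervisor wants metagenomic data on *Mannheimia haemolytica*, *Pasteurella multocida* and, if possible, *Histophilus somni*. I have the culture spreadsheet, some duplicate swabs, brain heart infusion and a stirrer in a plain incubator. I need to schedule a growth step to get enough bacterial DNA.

Before booking anything, I need a curve for each species from swabs known to contain it. Stopping when total growth ends would be convenient, but 16S mainly tells me about the majority. I expect *M. haemolytica* to flatten near 8 hours and 16S near 10, while the other two may not peak until 14. An early finish could leave me with a small fraction of the possible *H. somni* reads.

Should I give up on *H. somni* without CO₂ or supplements? No, it can increase from swabs in aerated glucose broth. Perhaps mucus or neighboring bacteria supply what it needs, although that is untested.

So I'll pick positive and negative duplicates for each species from the spreadsheet. Each head gets its own 14 mL of brain heart infusion with 1% glucose, at 35°C with vigorous stirring and an air-permeable seal. I'll spin down 1 mL at the start and every two hours from 8 through at least 16. That means arranging a second shift.

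Every pellet gets the three specific assays and 16S. If I load equal DNA, I am measuring shares of the total, and I'll need dilution and yield corrections for copies per milliliter.

I must split the plots by culture result, or the *H. somni* negatives could bury the trend. Then I'll take the hour when all three are jointly highest, provided positives stand apart from negatives, which can give signal too. Fourteen hours is only a thinly supported starting guess, so my curves get the final say.

Once reads arrive, I'll divide each species' assigned bases by its genome size. At a coverage of only a fewfold, I can't call a resistance gene absent. I'll set detection cutoffs per species and test them on different swabs. My report must also explain that these proportions no longer reflect the heifers' original communities, and that this broth cannot rule out *Mycoplasma bovis*.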